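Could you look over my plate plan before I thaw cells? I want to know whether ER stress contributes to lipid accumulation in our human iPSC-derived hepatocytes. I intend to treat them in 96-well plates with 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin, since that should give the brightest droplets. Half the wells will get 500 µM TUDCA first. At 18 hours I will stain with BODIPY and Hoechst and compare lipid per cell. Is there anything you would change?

Lower the palmitate. In iPSC-derived hepatocytes at your doses and timing, TUDCA reduces lipid at 0–50 µM palmitate. That rescue fades at 100 µM and is gone at 200 µM, even though the cells stay viable. Your plate could look perfectly healthy and still lead you to dismiss ER stress too soon.

1. Make two cocktails, one with no palmitate and one with 50 µM. Put 25 µM oleate and 1 µM thapsigargin in both. The oleate has to stay, because thapsigargin adds little lipid by itself.
2. Give replicate wells 500 µM TUDCA or vehicle before each cocktail.
3. At each load, set up wells with the fatty acids alone. Add carrier and thapsigargin-only wells, and bring every condition to the same albumin concentration.
4. At 18 hours, record BODIPY signal per cell and the number of nuclei, so that you can spot cell loss. Expect one-third to one-half of the signal your original cocktail would give, and set the exposure accordingly.
5. Subtract the matching fatty-acid-only value from each vehicle-treated cocktail to find what thapsigargin adds. Then compare TUDCA with vehicle within each load.
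6. These thresholds come from a single line, so keep a 200 µM set, with the same controls, on your first plate. Rescue confined to the low loads shows masking, and you should continue at those loads. If your line shows clear rescue at 200 µM, you can keep that dose.
7. If nothing is rescued, verify that thapsigargin adds lipid and that TUDCA lowers CHOP mRNA at 4 hours before you interpret the result.

A fall in lipid will not settle your question alone, since TUDCA might also act by another route, such as fatty acid uptake. Follow up with an unrelated chaperone or a pathway knockdown, and credit ER stress only if that also lowers both lipid and stress markers.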